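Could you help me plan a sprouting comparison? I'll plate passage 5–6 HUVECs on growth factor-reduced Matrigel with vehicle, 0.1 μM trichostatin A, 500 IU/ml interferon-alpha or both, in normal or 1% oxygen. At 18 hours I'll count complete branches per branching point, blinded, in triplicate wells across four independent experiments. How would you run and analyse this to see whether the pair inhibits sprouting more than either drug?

The Matrigel assay relies on viable endothelial cells that migrate and join into cords, and passage 5–6 HUVECs suit it well. It models network formation, so a claim about sprouting from an existing vessel would need a spheroid or bead assay.

Cell death could mimic inhibition, but it would have to remove enough cells to break connections. At these moderate doses over 18 hours, extensive killing is unlikely, and live/dead staining of matched wells, especially the hypoxic combination, will show its extent. The branch ratio could also understate inhibition if junctions disappear along with branches, so both counts should be retained, with total cord length.

The plan can proceed. Seed equal numbers, roughly 10,000–15,000 per well of a 96-well plate, on one Matrigel lot, with drugs added at plating and DMSO matched. Pre-equilibrate the hypoxic medium and image fixed positions promptly. Average the triplicates, giving four independent values per condition, and fit trichostatin A, interferon and oxygen as factors with experiment as a block. Within each oxygen level, compare the combination with each single drug. If it is lower than both with viability preserved, the pair inhibits network formation more than either alone, although that does not establish synergy.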